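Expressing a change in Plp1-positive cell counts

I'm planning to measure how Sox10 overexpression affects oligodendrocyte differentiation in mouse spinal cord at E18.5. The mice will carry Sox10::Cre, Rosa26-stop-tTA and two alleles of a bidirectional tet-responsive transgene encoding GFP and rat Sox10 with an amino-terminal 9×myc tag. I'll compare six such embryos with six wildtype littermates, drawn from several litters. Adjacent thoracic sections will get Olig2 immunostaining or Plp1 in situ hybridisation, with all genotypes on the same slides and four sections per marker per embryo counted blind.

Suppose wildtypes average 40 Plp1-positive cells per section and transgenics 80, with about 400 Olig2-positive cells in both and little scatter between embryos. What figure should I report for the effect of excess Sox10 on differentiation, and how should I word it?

The in situ count measures cells containing enough Plp1 transcript to be seen, while Olig2 marks the oligodendrocyte lineage as a whole. If excess Sox10 did nothing, both genotypes should show about 40 Plp1-positive cells per 400 Olig2-positive cells. A larger lineage could raise the Plp1 count without changing the proportion differentiating, but the population would have to double, and the Olig2 counts show no change.

The nine myc copies could conceivably weaken Sox10's activity. However, a partly impaired protein would tend to understate the effect, and an inactive or interfering one would give unchanged or fewer positive cells. To explain a doubling, the tag would have to confer a new activity that happens to mimic Sox10's established role. That is unlikely, particularly as the main transactivation domain lies at the opposite, carboxy-terminal end.

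Sox10 also activates Plp1 directly, so some cells might cross the detection threshold without advancing through the whole differentiation programme. This could contribute, but switching on myelin genes is itself a central part of how Sox10 drives differentiation, and strong Plp1 expression is an accepted marker of that step. It leaves the count valid, while claims about mature cells or myelin would need morphological evidence. Likewise, E18.5 is early in the process, so the result need not imply more oligodendrocytes in the adult.

The figure to report is a twofold increase, or 100% above wildtype, with an interval calculated from the six embryo means per group. Suitable wording is: "At E18.5, Sox10 overexpression doubled the number of Plp1-positive cells in thoracic spinal cord, from 40 to 80 per section, without changing Olig2-positive cell numbers, consistent with enhanced or earlier oligodendrocyte differentiation." The corresponding rise from about 10% to 20% should be described as a ratio to Olig2-positive cells, since the markers were counted on adjacent sections.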